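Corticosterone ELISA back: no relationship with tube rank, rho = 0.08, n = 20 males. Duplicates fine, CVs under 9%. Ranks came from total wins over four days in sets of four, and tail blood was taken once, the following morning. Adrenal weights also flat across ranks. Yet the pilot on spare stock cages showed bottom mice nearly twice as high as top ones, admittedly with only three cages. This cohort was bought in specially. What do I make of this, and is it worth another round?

My first suspicion is housing. The pilot mice were established cagemates; were the bought-in sets? If they lived apart or were newly mixed, four days of wins may not reflect a settled hierarchy. Three cages could also easily give a fluke, and links between rank and basal corticosterone are inconsistent.

1. Check housing records and whether the daily orders held.
2. Check the pilot's bleeding order, since disturbing a cage can double corticosterone in mice sampled last.
3. If these were stable cagemates, sampled cleanly, I'd stop, though 20 mice cannot exclude a moderate effect.
4. Otherwise, repeat with about ten cages, cohoused for at least two weeks, with ranks stable for four days. If they must live apart, first let ranks form through a home-cage resident-intruder round robin. This may not work in every lab, so check that pairwise winners repeat. Bleed on three separate mornings, within three minutes of touching the cage, balancing order across ranks.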